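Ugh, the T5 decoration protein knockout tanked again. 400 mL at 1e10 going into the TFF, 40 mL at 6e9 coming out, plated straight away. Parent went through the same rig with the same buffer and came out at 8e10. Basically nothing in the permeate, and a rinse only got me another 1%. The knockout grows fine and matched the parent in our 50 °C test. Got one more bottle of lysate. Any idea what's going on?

My best bet is that the knockout heads are breaking in the TFF loop. You recovered 6% against the parent's 80%, assuming the same input, and the permeate and rinse argue against leakage or loose deposits. The decoration protein, pb10, reinforces the capsid, and surviving 50 °C says little about surviving pumping and bubbles. Next I'd suspect that the bare capsids clump as they concentrate, or stick too tightly for a rinse to release them.

Before touching the last bottle, run qPCR on the retentate with and without DNase, alongside a little input. Plenty of genomes that are mostly DNase-sensitive means rupture, and stringiness would be a hint of that. Protected genomes without PFU mean clumps or damaged tails, which negative-stain EM will separate. If the genomes are missing altogether, they're probably on the membrane. Also dilute some retentate tenfold in phage buffer, leave it overnight in the cold and replate. A rebound points to clumping, and you may get much of that batch back.

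I'd keep the last bottle out of the TFF. Try 10 to 20 mL with 10% PEG 8000 and 0.5 M NaCl overnight at 4 °C, spin at about 10,000 g for 20 minutes, and let the pellet soak loose in buffer with 1 mM each of calcium and magnesium, without vortexing. Titer the pellet and supernatant, and scale up if recovery is good. If PEG hurts it too, spin a portion onto a CsCl cushion so that it never pellets, then dialyze the salt down in steps to avoid osmotic shock.

If you must use TFF, halve the crossflow, keep the pressure at a few psi, submerge the return and stop at fivefold, which also limits clumping. For sticking, switch to regenerated cellulose or block with BSA if your downstream work allows. Whichever you choose, save a few mL as seed stock first.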